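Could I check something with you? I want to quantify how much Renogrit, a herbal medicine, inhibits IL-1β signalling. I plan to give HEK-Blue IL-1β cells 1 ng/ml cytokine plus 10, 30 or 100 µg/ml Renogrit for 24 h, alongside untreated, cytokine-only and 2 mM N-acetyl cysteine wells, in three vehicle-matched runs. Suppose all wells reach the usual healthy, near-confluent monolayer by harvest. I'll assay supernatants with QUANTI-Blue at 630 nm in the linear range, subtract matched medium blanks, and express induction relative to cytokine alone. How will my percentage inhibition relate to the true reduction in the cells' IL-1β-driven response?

The readout depends on cell number, reporter output per cell and the activity of the secreted alkaline phosphatase. Toxicity could mimic inhibition, but a 30% fall would require losing roughly that share of producing cells. Healthy, near-confluent monolayers in every well make a loss of that size unlikely.

The extract also travels into the detection reaction, bringing pigments and polyphenols that could absorb light or inhibit the enzyme. With the usual tenfold dilution, at most about 10 µg/ml of whole extract remains, accompanied by serum protein that binds tannins. Brown plant pigments absorb weakly at 630 nm, and matched blanks remove their contribution. Substantial enzyme inhibition is unlikely at this level, and adding extract to cytokine-only supernatant just before detection would readily confirm that.

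N-acetyl cysteine can acidify medium and, as a thiol, interfere with this zinc enzyme. Any such effect is confined to the comparator wells and does not enter the Renogrit calculation. The vehicle is already matched.

Percentage inhibition should therefore approximate the true reduction in the IL-1β-driven reporter response accumulated over 24 hours. It is best calculated as 100 × [1 − (treated − untreated)/(cytokine alone − untreated)], using blank-corrected values so that basal secretion does not compress the effect.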